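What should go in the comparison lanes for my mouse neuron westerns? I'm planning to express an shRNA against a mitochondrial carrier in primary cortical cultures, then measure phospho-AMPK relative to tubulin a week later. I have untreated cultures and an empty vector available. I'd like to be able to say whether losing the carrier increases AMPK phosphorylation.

Expressing a hairpin can raise phospho-AMPK without silencing any intended target. This is established in the heads of young adult male Drosophila, where a non-targeting hairpin driven by nSyb-Gal4 gives about two to three times the driver-only signal. It is unproven for cultured mouse neurons, so don't borrow that number as a correction. Still, neither of your proposed controls expresses a hairpin, and neither could reveal such an effect.

Start with an shRNA that has no mouse target, using the same vector, promoter, dose and timing as your knockdown. Check your system by comparing it with empty vector across about six independent cultures. If you can, include two or three shRNAs against unrelated genes to gauge variation, bearing in mind that they may have effects of their own.

Run these beside the carrier knockdown and compare the tubulin-normalized signals directly. A rise that stays within the control range neither implicates nor clears the carrier. Attribute the increase to carrier loss only if it stands clearly above the non-targeting shRNA and that range.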